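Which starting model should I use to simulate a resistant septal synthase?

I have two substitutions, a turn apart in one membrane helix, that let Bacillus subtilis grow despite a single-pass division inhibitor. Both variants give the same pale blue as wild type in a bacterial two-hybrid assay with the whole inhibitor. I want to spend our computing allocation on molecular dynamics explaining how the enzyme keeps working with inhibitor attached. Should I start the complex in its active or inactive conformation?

Best answer: First establish that the mutant complex forms. Helix substitutions can abolish recruitment without visibly changing a full-length two-hybrid signal. Put each allele at the native locus and count the fraction of independently marked division rings containing fluorescent inhibitor, checking that the fusion is intact and equally abundant. Then find a stable inhibitor segment that localizes alone, if one exists, and repeat the two-hybrid with it beside the whole protein. If recruitment and segment binding fall, model the disrupted interface. Simulate an active, inhibitor-bound enzyme only if recruitment persists.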